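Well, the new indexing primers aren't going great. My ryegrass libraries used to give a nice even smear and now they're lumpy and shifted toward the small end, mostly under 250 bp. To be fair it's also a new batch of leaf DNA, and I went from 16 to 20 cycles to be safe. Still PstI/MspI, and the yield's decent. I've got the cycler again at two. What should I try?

My best bet is the extra cycles. Twenty can overamplify a PstI/MspI library, favoring short fragments and making the smear uneven. Next is the new DNA, since degradation or carryover that inhibits digestion and ligation leaves fewer usable templates. The primers come third, unless there's a sharp dimer peak around 120 to 140 bp.

At two, use leftover ligations at equal input:

1. Run an old, good ligation with the old primers for 16 cycles as your reference.
2. Run that ligation with the new primers for 16 cycles.
3. Run a new ligation with the new primers at both 16 and 20 cycles.
4. Run water with the new primers for 20 cycles.

Compare them before cleanup. If the new ligation looks good at 16, just go back to 16. If the old ligation goes bad only with the new primers, or the blank shows a product, check primer dilution, annealing temperature and adapter compatibility. If only the new ligation is bad at 16, check that DNA on a gel, bead clean it (or extract again if degraded), and repeat the digest and ligation.

If you have no old ligation, test both primer sets on the new one. A 0.8x bead cleanup will remove dimers, but it won't restore evenness, so reamplify from the ligations for sequencing.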